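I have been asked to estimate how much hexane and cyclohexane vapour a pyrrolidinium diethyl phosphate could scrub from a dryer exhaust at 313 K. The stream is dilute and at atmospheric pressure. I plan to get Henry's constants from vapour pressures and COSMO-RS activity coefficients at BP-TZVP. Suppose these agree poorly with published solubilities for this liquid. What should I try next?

My reflex would be to move up a level, which assumes that the error sits in the stage I can pay to improve. When a prediction passes through several approximations, polishing one may only swap one bias for another, probably because the weakest stage is untouched.

For me, the upgrade is better quantum chemistry, and the likely weak stage is the interaction model. The directions have to be known from experience with this anion. BP-TZVP tends to give hydrocarbons too small a γ∞, flattering the scrubber. BP-TZVPD-FINE can overshoot tenfold for alkanes, and I might then reject the absorbent on a capacity far below its real one.

So my next try is downward, to BP-SVP-AM1, usually the nearest for hydrocarbons although still low. FINE would be my pick for an exhaust of alcohols, ketones or ethers. I will regenerate ions and solutes with AM1 geometries and BP/SVP COSMO single points. Since labs disagree about this pattern, I will score all three levels against the published values, alkanes and cycloalkanes separately, and take the smallest root mean square of ln(predicted/measured). The scrubber should still work if uptake is half my estimate.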